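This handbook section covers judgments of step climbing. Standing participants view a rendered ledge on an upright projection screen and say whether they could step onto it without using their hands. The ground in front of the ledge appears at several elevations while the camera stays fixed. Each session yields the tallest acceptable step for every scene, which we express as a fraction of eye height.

The usual divisor, camera height minus ground rise, assumes that perceived eye level sits at the vanishing point. It can lie elsewhere and rise with the ground.

1. Redisplay each scene afterward with posture unchanged, so the measurement matches the judgments.
2. Average six settings of a line to each participant's perceived eye level, alternating top and bottom starts to balance directional bias.
3. Multiply that setting's on-screen height above the ledge's base by simulated ledge distance over screen distance, giving subjective eye height.
4. Report step height divided by each eye height, since subjective scaling remains unproven.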